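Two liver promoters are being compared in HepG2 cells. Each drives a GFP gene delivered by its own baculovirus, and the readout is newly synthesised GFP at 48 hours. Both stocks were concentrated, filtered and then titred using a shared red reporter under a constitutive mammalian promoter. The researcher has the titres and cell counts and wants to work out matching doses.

A hasty dose calculation would overstate delivery if these particles had to bring in free, ready-made protein, because filtering concentrates can deplete that cargo while sparing gene transfer. Here, however, GFP is made after the genome arrives. The signal therefore depends on DNA delivery, which tolerates filtration and is what the red titre measures. Since titration followed filtration, any small loss is already counted.

Units added equal titre times volume. It follows that volume in mL equals cell number times desired units per cell, divided by units per mL. Use the filtered stocks as planned.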